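Hi-C is meant to map which stretches of chromosome touch, and begins by cutting fixed DNA with an enzyme such as MboI. Thick tissue sections digest badly, perhaps because MboI penetrates them poorly. The practical answer is to slice thinner.

Viability PCR in Halobacterium also underperforms, leaving some dead cells counted as living. Besides being weakened by brine, the DNA-blocking dye is probably hindered by a protein shell, and dismantling that is part of the cure. Both fixes ease the route to the target.

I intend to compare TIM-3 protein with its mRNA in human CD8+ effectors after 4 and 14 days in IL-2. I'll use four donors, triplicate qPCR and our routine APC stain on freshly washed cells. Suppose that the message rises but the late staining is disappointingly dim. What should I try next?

My reagent also has an obstacle to cross, and a blocked route gives little signal however plentiful the target. The antibody is my MboI, and the membrane my shell. A brighter fluorophore wouldn't cross it either, and I might end up invoking translational repression for no reason.

These effectors can build up total TIM-3 while displaying less, because much stays intracellular. I'll bank whole-cell lysates at both harvests and blot those first. Then I'll run surface and total stains together, fixing both in 2% paraformaldehyde, starting with five minutes of 0.1% Triton, and restaining only the total tube. If the epitope survives and negative cells stay dim, that tube should follow the blot.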